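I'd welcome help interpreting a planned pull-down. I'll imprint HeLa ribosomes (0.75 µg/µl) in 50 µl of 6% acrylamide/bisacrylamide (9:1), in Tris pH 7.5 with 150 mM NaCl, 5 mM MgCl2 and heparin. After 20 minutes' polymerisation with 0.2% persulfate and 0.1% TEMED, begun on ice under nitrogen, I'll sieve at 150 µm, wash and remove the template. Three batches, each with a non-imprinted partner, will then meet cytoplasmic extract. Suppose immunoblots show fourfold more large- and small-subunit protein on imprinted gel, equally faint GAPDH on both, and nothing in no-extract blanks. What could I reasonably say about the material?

The comparison with non-imprinted gel carries most of the weight. Both materials have the same polymer composition, so a fourfold difference across three batches points to something the template left behind in the gel's structure. The empty no-extract blanks argue against leftover template as the source of the bands. Equally faint GAPDH argues against the imprinted gel simply trapping more cytoplasm or washing less efficiently.

One might wonder whether polymerisation and sieving damage the ribosomes, leaving casts of degraded particles. To matter, that damage would have to destroy their overall shape before the gel set. Your conditions make this unlikely: the reaction is brief and starts cold, magnesium and near-physiological salt support ribosome structure, and heparin inhibits RNases. Acrylamide, at roughly 0.8 M, vastly outnumbers the ribosomes and will take up most of the radicals. A few RNA nicks or oxidised side chains would barely alter the outline of such a large complex. Sieving happens after the cavities have formed, and a 150 µm mesh is roughly 5,000 times wider than a ribosome. Besides, serious damage would tend to weaken recognition of fresh ribosomes, so it would not explain away the enrichment you see.

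Finding proteins from both subunits fits capture of ribosomes, although blots alone do not distinguish 80S particles or polysomes from separate subunits. The fourfold figure describes retention under your binding and washing conditions, provided the blots are in their linear range.

You could reasonably say that imprinting worked: the material reproducibly captures about four times as much large- and small-subunit ribosomal material from cytoplasmic extract as non-imprinted gel does, with no corresponding increase in binding of the abundant cytosolic protein GAPDH.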